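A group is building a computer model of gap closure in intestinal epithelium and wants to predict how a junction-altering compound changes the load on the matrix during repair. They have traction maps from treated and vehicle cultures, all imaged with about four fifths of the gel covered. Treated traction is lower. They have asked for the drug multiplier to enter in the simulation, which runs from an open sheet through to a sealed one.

Measure both groups at about 80% coverage and at full closure, side by side, before choosing any multiplier. The reason follows from how the ratio arises.

Let control traction be C when open and C/k when closed. Let treated traction be D and D/m. The log drug effects are then:

E_open = ln(D/C)

E_closed = ln(D/C) + ln(k/m)

The interaction, E_closed − E_open, equals ln(k/m). One multiplier works only if k = m, which data from one coverage cannot establish. Controls can relax roughly threefold while treated cells stay unchanged. In that case, any D between C/3 and C reverses the sign, and the simulation would predict a reduced load on sealing where it actually exceeds the control's.

Vary seeding to reach both states with equal culture time and exposure. Average root mean square traction by gel, then by experiment, and estimate the interaction with a confidence interval across at least three experiments. Plot absolute traction to identify which group shifts. If the effects differ, use coverage-specific values. Support for this pattern is limited, so measure k and m yourself, adding intermediate coverages to locate the transition.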